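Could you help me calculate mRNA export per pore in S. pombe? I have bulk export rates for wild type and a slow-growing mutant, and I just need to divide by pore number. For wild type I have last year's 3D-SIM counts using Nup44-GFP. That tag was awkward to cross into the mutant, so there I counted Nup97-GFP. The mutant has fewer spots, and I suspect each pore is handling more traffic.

Secure the denominator first. Different tagged nucleoporins yield consistently different counts even in wild type, so your extra traffic could come entirely from the change of tag. Similar brightness would not rule this out.

1. Put Nup97-GFP into wild type. Establish its baseline over independent cultures, with the old Nup44-GFP strain alongside.
2. Image the mutant with the new control every time, choosing cells at the same stage. Last year's numbers cannot substitute, because counts also shift between experiments.
3. With detection settings fixed, divide each mutant count by its own experiment's control mean. Do likewise for count per surface area, to see whether nuclear size explains any difference.
4. For each replicate, calculate relative export per pore = (mutant export / control export) ÷ (mean count ratio), ideally measuring export in these same strains.
5. Check background-subtracted nuclear fluorescence per area in the unreconstructed images. If it holds steady while spot density falls, clustered pores may be merging and inflating your answer.

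Any absolute rate per pore also needs a simulation-based undercount correction, and should name the marker.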